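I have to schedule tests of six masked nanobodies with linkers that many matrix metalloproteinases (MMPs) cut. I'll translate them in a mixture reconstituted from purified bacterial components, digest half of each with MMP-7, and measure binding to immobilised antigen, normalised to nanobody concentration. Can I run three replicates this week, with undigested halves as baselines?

Uneven yields are the obvious worry, but normalising covers that.

I'm adding a trigger to something freshly made, and if its maker supplies that trigger too, my baseline is already treated. Purified binding proteins can likewise ignore added ligand, probably because they arrive carrying some from their host.

HEK-293T cells would pose that risk. They express MMP-2, -11, -15, -16 and -17 and can almost fully unmask such constructs. Marimastat leaves residual activity, whereas deleting all five genes can remove it. Labs' results are mixed, so with those cells I'd check for cutting.

But this needs a source of MMPs, and neither my translation mixture nor my binding assay contains one. I'll book three independent preparations this week and compare each digested half with its undigested partner.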